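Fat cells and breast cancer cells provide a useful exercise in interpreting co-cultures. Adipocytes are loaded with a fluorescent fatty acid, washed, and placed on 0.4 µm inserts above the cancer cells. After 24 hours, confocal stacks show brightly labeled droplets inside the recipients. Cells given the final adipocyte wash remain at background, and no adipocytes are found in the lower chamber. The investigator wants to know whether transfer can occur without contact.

Conclude that it can. Inserts mislead when dark recipients are taken to mean that contact is required, because the pores may retain large vesicles or droplets. Such a negative needs testing with unfiltered conditioned medium. Here the recipients are bright, so the membrane has plainly not hidden transfer, and the controls address dye carryover and stray donors.

Subtract background, measure fluorescence per recipient across independent cultures, and report contact-independent transfer as usual. At least some lipid travels in a form that passes 0.4 µm pores, although this result does not identify that form.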